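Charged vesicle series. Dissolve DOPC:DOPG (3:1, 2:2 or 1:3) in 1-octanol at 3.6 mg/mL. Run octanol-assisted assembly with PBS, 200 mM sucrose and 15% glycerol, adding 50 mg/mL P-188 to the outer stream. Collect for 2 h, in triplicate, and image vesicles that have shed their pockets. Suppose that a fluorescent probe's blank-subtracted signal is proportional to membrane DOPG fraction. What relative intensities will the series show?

Let's start with what we supply. The three mixtures contain 25%, 50% and 75% DOPG, and the two lipids have nearly the same molecular mass, so it hardly matters whether those ratios are by weight or by mole. Since the signal is proportional to membrane DOPG fraction, we only need to ask whether the bilayer inherits the feed composition.

The departing octanol pocket could carry away one lipid preferentially. We have roughly 4.5 mM lipid, and a 20 μm vesicle needs about 6 femtomoles, which is the content of a little over a picolitre of octanol. A pocket of a few picolitres could therefore hold a substantial share, so there is room for sorting. How strong would it need to be? A twofold preference for DOPG entering the membrane, with a large reservoir, would give about 40%, 67% and 86%, or 1:1.7:2.1. A 20% preference would give about 1:1.9:2.7, which we would barely distinguish from the feed.

The weaker case is more plausible. Both lipids have identical oleoyl chains, both have strongly hydrated headgroups that favour the aqueous interface, and they mix well in fluid bilayers. Any lipid used up from the small pocket also limits how far the membrane can depart from the feed. Repulsion between DOPG headgroups could resist incorporation at the top of the series, but PBS screens charge over less than a nanometre, and DOPG forms bilayers readily at this salt concentration. We have no specific reason to expect strong exclusion.

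So we should expect blank-subtracted intensities of approximately 1:2:3 for the 3:1, 2:2 and 1:3 DOPC:DOPG mixtures, or about 0.33, 0.67 and 1 when normalised to the brightest.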